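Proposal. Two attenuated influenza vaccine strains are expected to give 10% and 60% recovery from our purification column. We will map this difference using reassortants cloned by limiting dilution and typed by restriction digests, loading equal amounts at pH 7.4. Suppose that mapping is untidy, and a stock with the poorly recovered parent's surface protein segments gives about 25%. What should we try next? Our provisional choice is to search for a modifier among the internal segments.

Review. A bulk measurement averages over whatever the tube contains, and here the contents are known only from a dilution and a few cut sites. That procedure can admit more than one founder and then report only the commoner. An average of two populations can consequently look like one population with an intermediate property.

Your 25% might come from a minority bearing the other parent's surface proteins, in which case you would be hunting a modifier that doesn't exist. If recoveries add, the fraction needed is (observed − low)/(high − low), here 15/50, or 30%. Use the observation's lower confidence bound in practice. If that were 20%, a fifth of the stock would suffice.

Digests cannot be assumed to exclude so much. Influenza reassortants prepared like yours sometimes show both versions of a segment by Sanger sequencing, which needs roughly 15–25%. Several founding particles and missed bands are the probable explanation. Departures from the parental sequences are common too.

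Before the search, sequence all segments of the loaded passage and both parents, and inspect the raw traces. Measure your detection limit with parental blends, and dismiss mixture only if the required fraction clearly exceeds it. Then plaque-purify and run several genotyped subclones through the column. Pursue a modifier if intermediate recovery persists in verified clones from independent crosses.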